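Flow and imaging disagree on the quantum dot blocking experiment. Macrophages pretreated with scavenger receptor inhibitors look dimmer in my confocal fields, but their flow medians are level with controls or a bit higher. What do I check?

Check surface-bound dots first. Flow counts everything on the cell, while a confocal slice emphasises bright internal puncta.

1. Image some of the actual flow suspension with a membrane stain. A bright rim or attached clumps suggests surface signal, so wash more and include a 4 °C binding control.
2. Sum whole-cell intensity through z-stacks, using fixed settings and fields chosen blind. Spreading or dispersed dots can make cells look dimmer without reducing uptake.
3. Run inhibitor-only cells and subtract their autofluorescence. Gate on live singlets and compare recovery, since harvesting can select a different population.
4. Mix dots with each inhibitor without cells to check for aggregation or quenching.

If the mismatch persists, quantify internal signal using a membrane mask, by confocal or imaging cytometry.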